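Glance at bright fungal nuclei and you might conclude that a GFP-tagged transcription factor is still plentiful. But the fluorescent tag resists the breakdown that destroys the factor, so the glow overstates how much remains intact.

PET scans of radiometal-labelled cells invite a related error. Dying cells spill their metal, which accumulates in the skeleton and resembles cell migration, unless a chelating drug is present throughout to clear it. In each case, reporter and subject have separated.

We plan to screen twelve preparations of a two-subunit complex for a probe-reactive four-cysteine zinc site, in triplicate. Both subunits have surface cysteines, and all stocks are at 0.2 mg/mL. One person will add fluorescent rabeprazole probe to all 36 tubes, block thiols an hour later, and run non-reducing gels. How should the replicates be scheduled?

The waiting period matters, because a detachable signal grows less faithful to its source with time.

- **Subject:** factor, injected cell, zinc site.
- **Separation:** proteolysis, cell death, disulfide exchange.
- **Stray signal:** free GFP, bone, partner subunit.

An hour among free thiols drains label from the true target, so sound preparations could fail in all three replicates.

Build the schedule around early blocking and brief labelling. Unlike the chelator, N-ethylmaleimide (NEM) acts on the attackers, capping free thiols while zinc ligands largely remain available to probe. Run three independent rounds, staggering tubes to keep timing equal. Each 10 µL sample gets 10 µL of fresh 40 mM NEM at time zero, 10 µL of 3 µM probe at ten minutes, and non-reducing sample buffer at 12.5 minutes. This much NEM destroys some sites, so score detection rather than occupancy, and never leave tubes queuing in it.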